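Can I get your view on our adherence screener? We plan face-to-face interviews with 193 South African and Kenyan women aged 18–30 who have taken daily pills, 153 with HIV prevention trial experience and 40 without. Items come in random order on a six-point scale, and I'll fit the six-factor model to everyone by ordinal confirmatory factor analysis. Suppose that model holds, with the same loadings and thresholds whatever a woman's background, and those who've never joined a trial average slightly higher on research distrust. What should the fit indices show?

Pooling is justified when the items measure the same things in the same way in both groups. Women who have never joined a trial could plausibly understand questions about research differently, and interviewers could draw more guarded answers from trial veterans. To distort the measurement model, however, those influences would have to alter item loadings or thresholds, or link items beyond their factors. Here the model holds with the same loadings and thresholds regardless of background, so no opposing biases are being relied on to cancel.

What does differ is average research distrust. That shift reaches the items through their common loadings, so pooling absorbs it into the factor's variance. With groups making up about 79% and 21% of the sample, an illustrative difference of 0.3 standard deviations adds 0.79 × 0.21 × 0.09, or roughly 1.5%, to that variance. The resulting departure from latent normality is negligible and leaves the six-factor structure intact.

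The other comparison is with conventional fit cutoffs, which were developed mainly for continuous data. With 193 women and six response categories, sparse cells can make polychoric correlations noisy. A robust ordinal estimator such as WLSMV usually copes at this size when loadings are reasonable, although chi-square may run somewhat high and SRMR will reflect sampling error. That is unlikely to make a correct model look clearly poor.

The indices should therefore show good fit. Rough expectations are CFI and TLI around 0.95 or higher, RMSEA around 0.05 or lower, SRMR around 0.08 or lower, and a scaled chi-square not far above its degrees of freedom. The slightly higher distrust among women without trial experience is a difference in factor means, and it should not appear as misfit. The pooled analysis is appropriate as planned.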